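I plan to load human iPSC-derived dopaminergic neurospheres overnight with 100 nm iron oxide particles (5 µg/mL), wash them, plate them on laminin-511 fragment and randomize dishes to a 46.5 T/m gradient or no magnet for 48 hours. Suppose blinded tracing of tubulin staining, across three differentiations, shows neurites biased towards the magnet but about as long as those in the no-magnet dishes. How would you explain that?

The most likely explanation is that magnetic force on the internalized particles steers the neurites without appreciably changing how fast they extend.

The force is of a suitable size for this. A 100 nm iron oxide particle in a 46.5 T/m gradient experiences at most roughly 0.01 pN, depending on its iron content and magnetization. Hundreds to thousands of particles collected in endosomes could therefore supply up to a few piconewtons or so. That is modest beside the traction a growth cone generates, but it acts in one direction for 48 hours. It could favour protrusions on the magnet side, influence where neurites emerge, or gradually turn their tips, and these small biases would accumulate.

Length depends largely on microtubule assembly, delivery of membrane and adhesion to the substrate. Laminin-511 fragment already supports good outgrowth in both groups, so a slight pull can change the heading while adding little distance.

You might wonder whether the particles harm the cells, leaving you measuring outgrowth from damaged spheres. An overnight exposure at 5 µg/mL followed by washing is mild for iron oxide, and substantial death is unlikely. More decisively, both groups receive the same loading before randomization, so any toxicity from it is shared and cannot point neurites towards a magnet. The similar lengths also give no sign that applying the field adds injury. Toxicity therefore does not alter the interpretation.

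With randomized dishes, blinded tracing and agreement across three differentiations, you can reasonably conclude that the magnet guides the direction of outgrowth from particle-loaded neurospheres, with no detectable effect on neurite length over 48 hours.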